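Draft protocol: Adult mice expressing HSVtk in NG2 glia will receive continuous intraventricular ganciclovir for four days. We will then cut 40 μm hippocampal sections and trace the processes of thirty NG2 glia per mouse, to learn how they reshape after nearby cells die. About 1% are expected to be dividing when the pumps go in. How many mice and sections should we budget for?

Comments: The budget rests on how many cells remain, and the only guide offered is a division rate from before treatment. Such a rate can mislead when the treatment itself changes it. If losses prompt survivors to divide, and dividing gets them killed, the vulnerable pool keeps refilling until the population is spent.

Here the pump supplies the continuing hazard, and the glia's habit of replacing neighbours supplies the new victims. The very cells you want to trace could be next to die, so a budget based on modest loss may leave you with empty sections.

In NG2-HSVtk rats, 10 mg/ml at 1 μl/h can eliminate about 85% of hippocampal NG2 glia in a day and over 99% in two, probably by this route. Findings differ between labs, and in your mice this is only a suspicion. Allow for near-total loss until you have checked.

1. Pilot your dose against vehicle, sampling at twelve hours and at one, two and four days.
2. Count cells carrying both NG2 and Olig2 in each hemisphere.
3. Give BrdU during infusion. Increased labelling of these cells would support recruitment.
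4. If survivors are scarce, collect earlier or pilot a lower dose.
5. Set section numbers from the measured density, and mouse numbers from the variation between animals.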